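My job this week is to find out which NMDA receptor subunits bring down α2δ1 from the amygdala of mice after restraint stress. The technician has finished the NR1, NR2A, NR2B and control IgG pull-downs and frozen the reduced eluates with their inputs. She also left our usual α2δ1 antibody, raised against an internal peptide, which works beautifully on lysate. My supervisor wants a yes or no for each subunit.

Ordinarily I would blot with that antibody alone, but it could detect one partner's α2δ1 and overlook another's, creating false selectivity. Differing sugars might explain this, though the evidence is slim. I will instead split every eluate and probe for the α2 N terminus and δ1, with input and IgG lanes throughout. A third blot will show whether our usual antibody agrees. Both new signals reproducibly above IgG means yes, even with no internal signal. I can report nothing detectable only if the bait was captured well and every antibody is negative.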